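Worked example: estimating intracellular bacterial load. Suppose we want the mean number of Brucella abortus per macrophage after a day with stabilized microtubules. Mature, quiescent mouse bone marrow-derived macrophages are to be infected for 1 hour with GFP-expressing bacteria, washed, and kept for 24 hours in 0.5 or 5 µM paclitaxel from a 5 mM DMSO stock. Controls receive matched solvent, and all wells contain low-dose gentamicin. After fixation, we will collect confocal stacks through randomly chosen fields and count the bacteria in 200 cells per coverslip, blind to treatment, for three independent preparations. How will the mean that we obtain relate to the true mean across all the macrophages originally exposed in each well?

I can only count cells that remain on the coverslip, so I first ask whether they represent those originally exposed. Paclitaxel could kill or detach macrophages, and selective loss of heavily infected cells would lower my mean. As a rough illustration, losing 5% of cells carrying twice the average load would lower it by about 5%. A large bias needs substantial or very selective loss. Paclitaxel kills mainly through mitotic arrest, which mature, quiescent macrophages largely escape, and smooth B. abortus causes little cell death in a day. DMSO is at most 0.1%. I therefore expect little loss, which cell densities in the same images can check.

Paclitaxel can also activate mouse macrophages through TLR4, particularly at the higher dose. That could change the bacterial load and complicate attributing the change to microtubules, but my count would still measure the resulting load correctly.

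Could I miscount the bacteria? Tight clusters can merge, but at 24 hours Brucella replication is still fairly early, so full-depth stacks should resolve most organisms. Washing and gentamicin should keep the extracellular contribution small.

I expect my mean to approximate the true mean across the originally exposed macrophages, within sampling error and without an important bias at either dose. I must include uninfected cells as zeros among the 200, and the result will describe GFP-positive bacteria per macrophage, which need not all be viable.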